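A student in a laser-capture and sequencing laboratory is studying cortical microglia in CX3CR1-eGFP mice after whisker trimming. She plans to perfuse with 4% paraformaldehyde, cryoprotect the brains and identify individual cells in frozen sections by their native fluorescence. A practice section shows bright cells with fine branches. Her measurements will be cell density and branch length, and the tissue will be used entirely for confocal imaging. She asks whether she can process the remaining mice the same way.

**Question 1. When would paraformaldehyde be a poor way to preserve this reporter?**

It would be a poor first choice if the green cells were to be captured for RNA sequencing, because fixation reduces both the amount and the quality of recoverable RNA. Since untreated frozen tissue tends to be dim, one would instead perfuse with 20% sucrose and immerse overnight in 30% sucrose before freezing, omitting the fixative.

**Question 2. Does that concern apply to her brains?**

It does not, because all her tissue goes to imaging. No RNA will be extracted, so its condition cannot affect either measurement. Fixation helps her by holding soluble eGFP in place and preserving the thin processes she needs to trace.

**Question 3. How should she proceed?**

She should follow her plan. She can perfuse with buffered saline and 4% paraformaldehyde, post-fix every brain for the same time, cryoprotect, and cut sections thick enough for tracing. She should then acquire confocal stacks with matched settings, measure them blind to treatment, and treat each mouse as one replicate.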